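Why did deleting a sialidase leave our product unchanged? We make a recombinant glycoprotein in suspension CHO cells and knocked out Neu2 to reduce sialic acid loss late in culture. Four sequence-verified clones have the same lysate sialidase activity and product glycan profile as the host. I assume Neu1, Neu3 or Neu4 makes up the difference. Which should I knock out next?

Best answer: Find out which of the four your host expresses before choosing. Sequencing confirms the edit, but if Neu2 was already silent, all four clones would look unchanged without any compensation. An example from human cells is FASTKD2, which wild-type HAP1 can lack. That varies between labs and may have no parallel in your CHO stock, so measure it directly.

Do RT-PCR and westerns for all four sialidases in the unedited host, including late-culture samples. Give each assay an expressing control line, and make sure the antibodies recognize the hamster proteins.

If Neu2 is absent, your knockout says nothing about redundancy. Studying its function would require an expressing line, or added Neu2 versus empty vector. If a paralog is absent, skip that target and note that your clones lack it too.

Repeat the panel in the clones, since losing one member can raise or lower another, and see whether Neu2 rescue undoes any shift. Then choose among the expressed relatives and compare single and double knockouts for activity and product sialylation.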